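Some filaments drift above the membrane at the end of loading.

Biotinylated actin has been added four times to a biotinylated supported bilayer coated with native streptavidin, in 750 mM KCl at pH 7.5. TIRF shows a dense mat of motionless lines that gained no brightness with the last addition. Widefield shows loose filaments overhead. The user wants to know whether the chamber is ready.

Rinse with five to ten chamber volumes of the same buffer and proceed. Loose filaments above a dense, unchanging mat are simply surplus.

High salt causes poor capture when the linker is avidin, whose positive charge is needed to draw actin down. Filaments then hover over nearly bare membrane. This chamber uses native streptavidin, which is negative like actin, so the salt helps them meet and needs no adjustment. As with any preparation, check specificity against a biotin-blocked chamber and confirm that the mat persists in imaging buffer.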